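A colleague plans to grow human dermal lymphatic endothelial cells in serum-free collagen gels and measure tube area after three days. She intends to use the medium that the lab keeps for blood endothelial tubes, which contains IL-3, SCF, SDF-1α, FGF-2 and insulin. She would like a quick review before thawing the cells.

The medium needs one change. Those five factors suit blood endothelial cells, but lymphatic cells given nothing more make mostly cords and few tubes, which appear to fall apart. She would have little to measure. Supplementing the factors with 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin gives branched networks with open lumens in two to three days. She should include all four drugs in the first feed, immediately after the gels polymerize, renew both factors and drugs at 48 hours, and fix at 72 hours.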